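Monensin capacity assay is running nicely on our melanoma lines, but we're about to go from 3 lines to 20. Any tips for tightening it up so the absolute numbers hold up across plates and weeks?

The biggest gains will come from consistent normalisation and a reference line on every plate.

1. Bank one of your current lines as the reference. Run each test line in five or six wells on three separate days, randomising plate and position.
2. Choose a seeding density for each line where the peak signal still scales with cell number. Count nuclei or measure protein, using parallel wells if the drugs detach cells. Melanin can interfere with colorimetric protein assays.
3. Measure buffering power for every medium batch, and bring medium and injections to pH 7.4 at 37°C on the day. Keep injected blanks and the CO₂ correction.
4. Freeze single-use drug aliquots, and check each line plateaus by trying 10, 20 and 40 µM monensin.
5. Include identically treated glutamine-only wells for each line. After the drugs, even sugar-free cells can show an apparent capacity that blanks and the CO₂ correction miss. Report this floor beside the glucose value, and check that rankings and derived indices hold with and without it. Validate each line once against lactate produced during the monensin step, treating subtraction as a correction only if acid in the glucose wells exceeds lactate by about that floor.
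6. Fix the analysis window beforehand, using the sustained plateau rather than the highest reading.
7. Standardise serum lot, passage range and time since feeding, and confirm identity and mycoplasma status.

Chart the reference line over time and repeat plates that fall outside its usual range, starting with about 15 to 20% as the limit. Rescaling them would hide drift in your absolute numbers.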